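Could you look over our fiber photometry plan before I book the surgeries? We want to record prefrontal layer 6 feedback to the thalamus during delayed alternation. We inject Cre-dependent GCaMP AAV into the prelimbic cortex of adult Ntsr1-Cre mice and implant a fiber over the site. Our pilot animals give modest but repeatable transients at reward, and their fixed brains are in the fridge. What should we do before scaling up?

Section those brains first, because photometry cannot tell you which cells produced the signal. Prefrontal Ntsr1-Cre results differ between labs. You may have relatively few accumbens-projecting layer 5a cells and none in layer 6 (GN220), or mainly layer 6 corticothalamic cells with scattered layer 5 cells (a line listed as GN209). Whether founder line explains this is untested. Confirm your line, immunostain GCaMP with anti-GFP, counterstain with calbindin, Ctip2 and FoxP2, and image both accumbens and mediodorsal thalamus. Cells between the calbindin and Ctip2 bands mean you have been recording layer 5a.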